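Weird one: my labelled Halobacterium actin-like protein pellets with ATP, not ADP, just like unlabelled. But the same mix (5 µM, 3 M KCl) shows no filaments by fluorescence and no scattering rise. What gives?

My best bet is that it does polymerise, but into short, thin filaments that both optical assays miss without a crowding agent. Nucleotide-dependent pelleting argues against simple precipitation, and large aggregates would scatter strongly. I'd consider these causes in order.

1. The filaments are below detection. Short filaments scatter weakly, 3 M KCl lowers their contrast, and micromolar labelled protein hides them in background fluorescence. PEG can rescue both assays, probably by bundling filaments. Start with about 17.6% PEG 8000 and 3 mM MgATP for three hours at 37 °C, adjusting PEG until ATP gives a signal while ADP and protein-free controls stay low. Watch for KCl crystals. Also try scattering at 15 to 20 µM with unlabelled protein at 350 nm, and TIRF with 5 to 10% label.

2. Imaging loses them. High salt weakens electrostatic attachment to glass, while lower-salt washes may dissolve them. Keep KCl and ATP constant and tether through sparse biotin.

3. Only the unlabelled molecules assemble. Scan the supernatant and pellet gel for fluorescence before staining. If the dye stays in the supernatant, change the dye or site. This would explain only the microscopy.

4. The timing differs. Assembly could finish during mixing or need as long as the incubation plus spin. Compare absolute ATP and ADP signals for three hours at the same temperature.

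Do the gel scan and PEG test first. Negative-stain EM is a poor check because the salt crystallises. If filaments appear only with ATP, you can reasonably use PEG-free pelleting as your quantitative assay. Crowding can shift the critical concentration and stabilise filaments, so don't infer native dynamics from the bundles.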